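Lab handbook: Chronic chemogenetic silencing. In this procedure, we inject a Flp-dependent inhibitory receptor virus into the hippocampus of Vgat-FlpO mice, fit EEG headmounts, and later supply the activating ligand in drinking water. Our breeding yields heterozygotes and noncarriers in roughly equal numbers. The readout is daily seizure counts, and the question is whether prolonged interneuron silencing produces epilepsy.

Use heterozygotes for both arms, and record every mouse before giving ligand. Operated carriers can seize with their interneurons untouched, so a comparison with noncarriers could credit silencing with seizures that would have happened anyway.

1. Randomize carriers to receptor plus ligand, receptor plus vehicle, or reporter plus ligand, with identical surgery. This separates silencing from genotype, injury, and drug effects.
2. Allow two weeks of recovery, then collect at least one week of continuous video-EEG, longer if seizures are rare. Ordinary handling can miss them entirely.
3. Record from the first dose for at least four weeks. Analyze weeks separately, because effects may fade.
4. Subtract the controls' mean change in daily seizures from the silenced group's mean change. Simply counting affected mice is insensitive when perhaps half already seize.
5. Check control stability and whether baseline predicts response. Evidence on background rates is thin, so we need our own.
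6. Report noncarriers separately. If carriers seized beforehand, claim at most that silencing worsened epilepsy.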